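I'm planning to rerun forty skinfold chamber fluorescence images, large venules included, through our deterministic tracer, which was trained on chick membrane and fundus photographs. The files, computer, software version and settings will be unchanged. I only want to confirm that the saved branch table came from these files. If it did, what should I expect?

You're applying a learned rule to a different class of image, and such rules lean toward their origins. Expectations from human serum likewise overstate one transporter's contribution to cholesterol export into mouse serum.

In chambers, your tracer can read a thick vessel as a mesh, perhaps through unfamiliarity, and count forks repeatedly. It can report about ten times the manual count despite agreeing lengths and good overlays, so anyone interpreting the anatomy should inspect the widest vessels first.

For that to affect your answer, though, the errors would have to change between runs. Deterministic software given identical inputs repeats every false junction too. Expect an exact match, run the batch as planned, and compare the tables row by row.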